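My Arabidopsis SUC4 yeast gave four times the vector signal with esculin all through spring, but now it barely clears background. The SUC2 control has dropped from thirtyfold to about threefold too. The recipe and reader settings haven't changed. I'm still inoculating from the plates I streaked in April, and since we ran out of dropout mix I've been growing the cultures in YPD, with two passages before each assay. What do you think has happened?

Your cells have most likely lost the plasmid. YPD provides no selection, so cells without it take over during two passages, especially when the transporter slows growth. That explains why both constructs dropped together, and why the weaker SUC4 signal has all but vanished. The April plates probably add to this, because old colonies lose viability and regrowth can favour poor expressers.

Go back to glycerol stocks or retransform, including the empty vector, and keep the cells under selection right up to the assay. Use plates less than two or three weeks old, grow one overnight culture, then dilute it and harvest at an OD600 of about 1. You needn't wait for dropout mix. Use 6.7 g/l yeast nitrogen base with ammonium sulfate and 2% glucose, plus only the supplements your strain needs. For a URA3 plasmid in BY4742, for example, that means about 20 mg/l histidine, 100 mg/l leucine and 30 mg/l lysine. Adding 0.5% casamino acids also works for uracil selection, with tryptophan and adenine if the strain requires them.

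To confirm the cause, spread equal volumes of a diluted YPD culture, about 200 cells each, on YPD and selective plates. Far fewer colonies on selection after two or three days means plasmid loss. For a same-day clue, look at esculin-loaded SUC2 cells under a DAPI filter. A few bright cells among many dark ones fits plasmid loss, whereas uniformly dim cells suggest poor expression or an assay problem.

If fresh, selectively grown SUC2 cells still fall well short of thirtyfold, make new esculin solution and measure the buffer pH, which should be around 4, since solutions can deteriorate even when the recipe is unchanged.

I'd set aside the measurements made from YPD cultures, because dividing by OD can't correct for cells lacking the plasmid. Once the signal returns, freeze the good clones in 15 to 20% glycerol at minus 80°C and restreak from those.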